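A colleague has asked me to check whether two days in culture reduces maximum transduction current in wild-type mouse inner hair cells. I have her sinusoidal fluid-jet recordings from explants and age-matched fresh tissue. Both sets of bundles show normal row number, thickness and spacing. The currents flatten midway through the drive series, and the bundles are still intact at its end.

A jet can split a bundle before recruiting all its channels when the rows are unusually numerous, thick or crowded. That is when I would put an excitatory step between two gentle bursts and look for a larger second response. Her bundles are normally formed and saturate without damage, so the sinusoid already gives me what I need. I will average the peak-to-peak current over each cell's saturated cycles and compare cultured with fresh tissue, accounting for cells from the same animal.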